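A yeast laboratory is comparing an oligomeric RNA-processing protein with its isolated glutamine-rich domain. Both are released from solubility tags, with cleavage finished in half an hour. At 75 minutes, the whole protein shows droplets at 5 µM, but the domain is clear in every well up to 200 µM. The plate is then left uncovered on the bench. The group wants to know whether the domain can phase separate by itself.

**Question 1. What do the clear wells establish about the domain's threshold?**

They leave it undetermined, showing only that droplets had not appeared by 75 minutes. A weakly self-associating domain can take 10–12 hours after cleavage to condense, probably because it nucleates slowly. Its threshold may well lie below 200 µM.

**Question 2. Can the group simply inspect this plate the next morning?**

No. Evaporation will have concentrated the samples. They need fresh series, sealed immediately after protease addition and kept at one temperature, with cleavage checked separately. The domain should be concentrated while tagged so that its series reaches at least 300 µM, if possible.

**Question 3. When and how should the new plate be read?**

Both proteins should be read together after no less than 12 hours. This guideline has not been established for all proteins, so the group should check again at 24 hours and wait longer if more dilute wells turn positive. Counting only round droplets, they should report apparent thresholds between the last clear and first positive concentrations, stating buffer, temperature and time.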